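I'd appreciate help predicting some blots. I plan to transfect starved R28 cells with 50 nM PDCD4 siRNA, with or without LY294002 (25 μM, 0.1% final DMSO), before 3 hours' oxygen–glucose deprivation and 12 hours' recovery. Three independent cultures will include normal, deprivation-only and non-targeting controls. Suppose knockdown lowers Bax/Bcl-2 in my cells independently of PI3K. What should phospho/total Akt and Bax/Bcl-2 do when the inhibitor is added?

Phospho/total Akt should fall sharply with LY294002, while the knockdown's reduction of Bax/Bcl-2 should persist. The ratio may rise somewhat in absolute terms, but it should remain lower than in non-targeting cells given the same inhibitor.

LY294002 blocks PI3K, reducing the PIP3 that recruits Akt to the membrane for phosphorylation. At 25 μM it should suppress phospho-Akt with little change in total Akt, provided it is present through recovery. This should happen whether or not PDCD4 knockdown has raised Akt phosphorylation. Under your assumption, the knockdown affects Bax/Bcl-2 by another route, so removing the Akt signal will not remove that effect.

The DMSO could be a concern if it altered signalling or survival in these stressed cells, but such effects generally become appreciable at around 0.5–1% or above. Your 0.1% is a routine, well-tolerated level, and any effect should be small beside that of direct PI3K inhibition. It does not change the prediction.

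Across your lanes, deprivation should raise Bax/Bcl-2 above normal, and the non-targeting control should resemble deprivation alone. PDCD4 siRNA should lower the ratio. Knockdown plus LY294002 should then show a weak phospho-Akt band alongside a ratio that still reflects protection. How much that ratio rises depends on how heavily your cells rely on their background Akt activity for survival, since the inhibitor can promote apoptosis in its own right.

For that reason, read the knockdown's effect against non-targeting siRNA both with and without LY294002. A similar fold reduction in Bax/Bcl-2 in the two pairs, across your three cultures and with phospho-Akt clearly suppressed, is the pattern expected for PI3K independence. If the protection required PI3K, that gap would shrink or disappear with the inhibitor.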